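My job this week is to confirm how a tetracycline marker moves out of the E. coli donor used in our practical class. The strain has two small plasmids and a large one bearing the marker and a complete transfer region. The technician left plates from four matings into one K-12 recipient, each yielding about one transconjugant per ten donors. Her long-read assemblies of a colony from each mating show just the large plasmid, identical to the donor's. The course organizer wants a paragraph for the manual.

Do I need more than this one recipient? I would if transconjugants appeared at around 10^-7 per donor or less. Down there, the colonies can represent unusual transpositions or fusions, and one strain may show me only some of the products. I would then spread my typing over several lineages and re-mate the products from a shared host.

But this marker moves about a million times more often than that, on a plasmid that has its own transfer genes and arrives unchanged. There is no rare rearrangement to explain, so the existing design will do.

I'll pick about 24 colonies across the four matings, verify that they have the recipient's background, and test for the marker and all three replicons. I'll also make sure the donor-only and recipient-only control plates are clear. Recipient effects have had mixed support anyway, and a few plasmid digests beside the donor's will check that my colonies hold nothing rearranged. Provided they agree, the manual will say that the marker moves by ordinary conjugation of the large plasmid.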